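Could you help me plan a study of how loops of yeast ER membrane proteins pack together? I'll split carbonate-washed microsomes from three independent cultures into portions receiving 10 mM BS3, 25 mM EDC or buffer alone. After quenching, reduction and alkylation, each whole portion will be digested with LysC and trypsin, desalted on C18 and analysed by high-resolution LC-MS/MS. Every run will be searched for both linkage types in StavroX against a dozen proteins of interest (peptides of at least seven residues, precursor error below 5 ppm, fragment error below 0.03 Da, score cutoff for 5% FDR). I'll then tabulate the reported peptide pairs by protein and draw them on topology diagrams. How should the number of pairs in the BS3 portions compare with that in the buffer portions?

Let's start with where this search works well: purified proteins and complexes. There, the database explains nearly everything in the tube, and linked peptides are abundant enough to be fragmented. Our microsomes have neither property. We have perhaps a thousand or more proteins, and without enrichment, scarce crosslinks will rarely be selected over linear peptides.

Now we give tens of thousands of mostly unrelated spectra just twelve proteins as explanations. Roughly a thousand candidate peptides make half a million pairs, so coincidences within 5 ppm are common, and some will match several fragments too. Would the FDR cutoff save us? With almost no true matches, it rests on a few noisy decoy hits, leaving either a nearly empty list or a mostly false one. For BS3 to stand out, real links must outnumber that background, which is unlikely here.

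So we should expect similar numbers of pairs in the BS3 and buffer portions, including supposed BS3 links in samples that never saw it. Drawing these would mostly map noise. Before scaling up, we should purify the targets, enrich linked peptides by size exclusion or cation exchange, and remove spectra explained by linear peptides from the whole yeast proteome. We can then trust pairs that show light/heavy BS3 doublets, good fragmentation of both peptides and absence from buffer runs.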